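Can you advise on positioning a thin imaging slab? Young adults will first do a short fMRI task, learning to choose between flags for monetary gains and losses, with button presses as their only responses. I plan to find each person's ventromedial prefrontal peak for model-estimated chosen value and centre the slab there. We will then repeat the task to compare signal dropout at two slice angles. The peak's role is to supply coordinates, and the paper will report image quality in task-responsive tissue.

Fit your learning model and use chosen value to find the peak, just as you propose. Enter it as a modulator of flag viewing, include your usual response, outcome and motion regressors, and take the strongest positive response within an anatomical ventromedial prefrontal boundary. Apply the same selection rule to everyone.

There is a related situation that demands more. When young adults rate their confidence during monetary gain and loss learning, those ratings predict this region's activity during option viewing better than fitted chosen value does. Anyone claiming that the region represents value beyond confidence must therefore collect ratings and fit both variables together, z-scored and without orthogonalisation.

Your peak only supplies coordinates. It marks tissue that responds during the task whether that response reflects value, confidence or a mixture, and your dropout comparison means the same thing in each case. You have no need for ratings or a second model. Describe the location as the peak associated with fitted chosen value, centre the slab on it, and compare your two angles.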